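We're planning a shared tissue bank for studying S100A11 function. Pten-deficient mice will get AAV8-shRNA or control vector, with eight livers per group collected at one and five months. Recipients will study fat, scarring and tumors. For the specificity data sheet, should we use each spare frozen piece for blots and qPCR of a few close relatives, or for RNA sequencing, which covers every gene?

Best answer: Consider what the sheet will be taken to promise. Users will assume that only one protein has been removed, yet sequencing measures only RNA. However many genes it covers, it cannot see a protein lost through altered translation or degradation, and everyone using the samples inherits that blind spot.

For your bank, a normal S100A10 read count could conceal a shortage of the protein. S100A10 loss reduces fibrosis but promotes tumors in fatty liver. One recipient might therefore overestimate how much S100A11 contributes to scarring, while another overlooks protection against tumors.

Take the blots with qPCR. Keeping S100A11 silenced in mouse liver can partly deplete S100A10 protein, and a quick cell experiment won't expose it either. Results are not uniform across labs, so your livers need their own check.

Use paralog-specific antibodies for S100A11 and S100A10 at both harvests, and express each normalized value relative to controls. Lower protein with preserved mRNA suggests post-transcriptional loss. If both fall, suspect cross-targeting or transcriptional regulation. Should the protein be reduced, flag it on the sheet and bank an S100A10-only knockdown group too, so that users can determine its disputed effect on steatosis in this very model.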